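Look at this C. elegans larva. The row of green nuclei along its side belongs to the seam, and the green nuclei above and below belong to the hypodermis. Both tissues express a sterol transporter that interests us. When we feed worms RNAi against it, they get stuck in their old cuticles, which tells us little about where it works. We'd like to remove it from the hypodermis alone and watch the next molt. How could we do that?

We express a hairpin with an intron between its arms, using dpy-7syn1, because ordinary dpy-7 is slightly active in dividing seam cells. Aim it at GFP first. Now, you know worm RNAi travels, so you'll predict that everything goes dark. Expect that middle row to keep shining! A dpy-7 hairpin, apparently using this variant, can strongly silence the hypodermis alone, with no transport mutation.

That evidence is slim, and other labs get mixed results. So photograph both tissues in carriers and non-carrier siblings with matching settings. Once you've confirmed sparing, target the transporter.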